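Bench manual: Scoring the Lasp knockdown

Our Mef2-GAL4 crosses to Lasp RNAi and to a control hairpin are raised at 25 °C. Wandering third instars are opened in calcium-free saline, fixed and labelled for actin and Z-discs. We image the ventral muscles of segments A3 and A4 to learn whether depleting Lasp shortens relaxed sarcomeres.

Most people would begin by testing the two overall means. However, smaller third instars tend to have shorter sarcomeres, so poor growth could mimic the expected phenotype.

1. Select similarly sized, non-Tubby larvae, because Tubby on TM6B itself shortens sarcomeres.
2. Pin uniformly to equalise stretch, and measure both sarcomere length and full fibre length in VL3 only.
3. Graph one against the other for each cross in a pilot. Labs disagree about this relationship, so verify it here.
4. Above all, commit to a shared fibre-length range, such as 400–500 µm if both crosses populate it. This stops size from posing as genotype.
5. Compare per-larva means from that range, list exclusions and check length balance. Fit `sarcomere_length ~ genotype + fibre_length + batch` to catch leftover size effects, and test whether slopes differ.
6. If knockdown fibres look hypercontracted, also give unmatched results and body mass, since filtering could erase a real defect.
7. Track crawling and stain myosin, because less active muscle can develop longer sarcomeres and A-bands can shift too.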